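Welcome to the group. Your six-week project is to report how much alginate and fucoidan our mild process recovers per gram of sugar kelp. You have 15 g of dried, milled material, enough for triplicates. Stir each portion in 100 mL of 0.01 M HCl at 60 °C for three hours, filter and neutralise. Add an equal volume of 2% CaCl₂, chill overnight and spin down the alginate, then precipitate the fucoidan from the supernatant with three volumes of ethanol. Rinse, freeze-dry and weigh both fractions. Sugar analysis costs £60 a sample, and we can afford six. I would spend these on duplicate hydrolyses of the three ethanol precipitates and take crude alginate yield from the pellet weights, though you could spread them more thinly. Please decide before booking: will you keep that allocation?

The ethanol precipitates clearly need analysis, since laminarin and salts can come down with fucoidan. But duplicate hydrolyses would mostly tell me about analytical precision, and three independent extractions already capture that scatter along with process variation. Is there a larger uncertainty that I would be leaving unmeasured?

The allocation treats whatever calcium precipitates as alginate. After a conventional carbonate extraction, that would be reasonable for a crude yield. Here I am using dilute acid, in which alginic acid and calcium alginate are poorly soluble, and I filter before neutralising. Much of the alginate could therefore stay in the discarded solids. With 5 g of kelp per portion, the tissue may consume much of the acid and let some alginate dissolve, but I cannot say how much.

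Low recovery would be a perfectly valid result for this process. The difficulty is that a small alginate pellet could be substantially outweighed by other material. Adding calcium to a neutralised seaweed extract and chilling it may bring down calcium phosphate, protein, fine particles and some fucoidan. Rinsing should remove calcium chloride, but will not reliably remove those. I could obtain three closely matching weights and report a yield for something that is only partly alginate. Calling it crude would not rescue half of the project's conclusion, and no repeat analysis of the ethanol fraction would reveal the error.

Could I analyse just one pooled pellet? That would test identity, but would give no measure of variation in purity, while freeing only two extra fucoidan hydrolyses. Analysing each pellet gives me triplicate composition-based yields for both products, and its fucose content will show whether fucoidan is being lost at the calcium step.

I will change the allocation to one analysis of each of the three calcium pellets and each of the three ethanol precipitates, for the same £360. Before booking, I will confirm that the method quantifies mannuronic and guluronic acids with suitable hydrolysis and recovery correction, because a neutral sugar panel would miss alginate. I am confident this is the better use of the money, although the pellets may turn out to be reasonably pure.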